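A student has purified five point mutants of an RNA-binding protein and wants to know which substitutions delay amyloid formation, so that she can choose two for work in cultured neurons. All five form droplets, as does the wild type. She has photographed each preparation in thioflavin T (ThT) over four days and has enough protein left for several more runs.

A ranking taken from these photographs could label a fast-converting mutant as protective, because droplets can remain round and look equally bright while the sample forms amyloid. Rank by whole-well ThT fluorescence instead, recorded from mixing. Subtract the dye blank and find when each curve passes halfway from its fresh-droplet value to its plateau. Compare these half-times with the wild type across independent preparations, reporting flat curves as no conversion detected. Before choosing mutants, examine fresh and aged samples by electron microscopy. A sustained rise with new, unbranched fibrils counts as conversion even without droplet brightening.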